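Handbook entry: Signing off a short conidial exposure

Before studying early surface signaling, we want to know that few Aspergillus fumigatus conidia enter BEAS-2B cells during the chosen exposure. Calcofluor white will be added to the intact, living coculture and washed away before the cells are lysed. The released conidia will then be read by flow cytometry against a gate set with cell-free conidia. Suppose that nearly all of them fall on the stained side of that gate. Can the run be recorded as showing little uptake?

Record the run as showing little uptake, using the steps below.

1. Confirm on the run sheet that the dye went onto intact cells and was removed before lysis. A bright conidium is then one that the medium could reach.
2. Apply the gate as planned, and calculate the stained conidia as a percentage of all conidia read. This is the figure that supports the conclusion.
3. Note which way the result points. The assay misleads when dim conidia are taken to be internal, because on BEAS-2B cells in serum most conidia score as negative while still outside. A large negative fraction would therefore call for confocal z-stacks with a host membrane label. Here nearly everything is stained. Weak staining of external spores can only raise apparent uptake, so it cannot have produced a low result.
4. Describe the few remaining events as dye-negative. Even if every one were inside a cell, uptake would still be small.
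5. File the plots and proceed to the signaling experiment with this exposure.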